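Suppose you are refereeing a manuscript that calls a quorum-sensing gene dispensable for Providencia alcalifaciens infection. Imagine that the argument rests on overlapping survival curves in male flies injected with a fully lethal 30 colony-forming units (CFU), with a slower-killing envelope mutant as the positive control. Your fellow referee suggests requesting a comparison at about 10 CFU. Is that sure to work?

Can it reveal a defect that 30 CFU misses? Yes. At least one mutant of one strain of this species, injected into adult male Drosophila at 25°C, kills normally at about 30 CFU but later and less often at about 10. And does the envelope control leave that possibility open? Yes again. The same high dose can expose one mutant and miss another.

Will this quorum-sensing mutant separate from its parent? Nobody can promise that. It may look normal at both doses, and the authors have to inject it to find out.

So make your request specific. Ask for a dose that spares a few flies given wild type, over 50 flies per group, a buffer control, and counts every 2–6 hours for about four days, analysed by log-rank test. Any new difference should hold up in a repeat with both strains injected on one day and plating that confirms equal viable counts. Blaming the gene then takes complementation. Continued overlap supports "no difference detected over this range."

Your recommendation to the editor is revision, with the lower dose required.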